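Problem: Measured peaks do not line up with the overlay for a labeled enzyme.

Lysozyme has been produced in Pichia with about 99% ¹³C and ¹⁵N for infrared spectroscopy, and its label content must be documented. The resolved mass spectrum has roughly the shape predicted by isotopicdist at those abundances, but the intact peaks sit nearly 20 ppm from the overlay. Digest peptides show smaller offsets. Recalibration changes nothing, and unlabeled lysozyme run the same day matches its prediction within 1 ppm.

The mismatch appears only in the labeled sample, although both samples share a calibration. Suspect the simulation first. When only its abundances are changed, isotopicdist can be wrong near full enrichment by over 15 ppm for proteins and over 5 ppm for peptides, probably because its defaults suit natural abundance. Support for these figures is slim, and the direction and cause are unsettled. Do not subtract an offset or assume that a wider Fourier window solves it.

1. Establish an independent reference. Start from the unlabeled monoisotopic mass, allowing for disulfides, and add 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen. A sound simulator set to 100% lands well within 1 ppm of this value.

2. Recalculate with a direct centroid program such as emass, and confirm that it passes this test. At the expected enrichment, also confirm that its mean mass equals the total of the abundance-weighted atomic masses.

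3. Repeat the overlay. If the peaks now agree within 1 ppm, both enrichments can be fitted together. If the data cannot reach that accuracy, obtain one enrichment separately and fit only the other.

4. Select large peptides with strong signals. Small ones say little about nitrogen, and faint ones can give false minima.

5. Vary ¹³C and ¹⁵N over a grid, narrowing the spacing to 0.1 percentage point. Scale each pattern to a base peak of 100, pair peaks within 1 ppm, and enter zero observed intensity wherever a simulated peak lacks a partner. Minimize RMSE = √mean[(simulated − observed)²]. Relaxing the tolerance to 2–5 ppm hides the 6.3 mDa difference that distinguishes the labels.

6. Plot the RMSE surface. Look for a compact well below about 10, and distrust a minimum on the boundary.

7. Check for extra width or a low-mass tail that no simulation explains. Either suggests nonuniform labeling, so document a range.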